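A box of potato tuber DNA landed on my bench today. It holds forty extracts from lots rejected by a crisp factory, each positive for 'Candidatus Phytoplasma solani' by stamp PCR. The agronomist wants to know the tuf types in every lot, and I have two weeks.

Most people would run Tuf1f/Tuf1r, then fTufAy/rTufAy, and repeat the blanks. Those primers can miss roughly half of infected beet roots, though, and changing primers recovers most. I will put any weak or negative tuber's original extract through fusAF1/tufBR1, then semi-nested fusAF2/tufBR1, before considering repeats. I cannot assume potato behaves like beet, so I will count what each system yields. Products will get separate HpaII and TaiI digests beside references made with matching primers, because HpaII alone would let me mistake tuf-d for tuf-b.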